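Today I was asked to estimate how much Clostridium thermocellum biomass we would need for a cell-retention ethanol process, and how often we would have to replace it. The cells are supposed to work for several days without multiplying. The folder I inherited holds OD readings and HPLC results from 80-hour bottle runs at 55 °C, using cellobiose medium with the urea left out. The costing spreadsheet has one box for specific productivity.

I should rerun the bottles with urea present and sulfur limiting before sizing anything. Cells denied nitrogen give up after a day or so, with about half the cellobiose untouched, conceivably because their pyruvate-forming enzymes rely on ammonium. Those runs could make me overestimate both the biomass required and its replacement frequency.

I will leave out sodium sulfate, swap any other bulk sulfates for chlorides, and take cysteine down from 0.1 to 0.01 g/L, deoxygenating carefully. After an anaerobic wash, I will start at OD600 0.65 and count from the plateau, about one doubling later.

My basis for yield will be moles of cellobiose consumed minus half the moles of glucose released. That matters here because ethanol promotes glucose release. I also need lactate, since it will divert carbon from our product.

One productivity box will not do. Rates fade fast at 55 °C and more gently at 45 to 50 °C, so I will enter ethanol per gram of cells per hour for successive intervals. The recipe is not optimized, and I must measure how long activity lasts before proposing a replacement schedule.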